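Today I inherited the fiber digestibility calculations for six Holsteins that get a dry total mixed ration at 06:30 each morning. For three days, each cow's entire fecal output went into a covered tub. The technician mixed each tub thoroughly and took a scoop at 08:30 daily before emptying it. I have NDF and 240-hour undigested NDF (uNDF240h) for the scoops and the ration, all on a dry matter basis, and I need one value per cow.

The 08:30 scoop makes me pause. After a single morning feeding, fresh feces tend to give low uNDF240h and low digestibility at 0–4 hours, and high values near 12. For rectal grabs, I would want hour 8, or hours 12 and 24 averaged. But each scoop came from a whole day's mixed output, so it already contains both trough and peak. I can use the results as they are, calculating 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)] and averaging each cow's three days.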